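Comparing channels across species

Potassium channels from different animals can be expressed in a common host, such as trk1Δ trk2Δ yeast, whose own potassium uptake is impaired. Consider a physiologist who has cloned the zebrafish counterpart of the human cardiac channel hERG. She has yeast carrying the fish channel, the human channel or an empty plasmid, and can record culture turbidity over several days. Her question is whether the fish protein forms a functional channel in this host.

The selective medium must match the protein's capacity for uptake. Efficient transporters support growth at 1 mM KCl or less, but full-length hERG requires roughly 5–10 mM. Channels opened by depolarisation are thought to stay largely closed at the strongly negative voltage of yeast. A stringent medium therefore starves cells whether or not their channel works.

For such a protein, place selection just beneath the concentration that lets the empty-plasmid host grow. Wash cells pregrown in 100 mM KCl, then incubate all three strains at room temperature in inducing medium containing 0, 1, 2, 5, 7.5, 10, 15, 20, 30 or 100 mM. Calculate each growth rate as the slope of ln(blank-corrected OD) over time, and subtract the empty-plasmid rate. Adopt the concentration giving the greatest reproducible excess while the host remains almost static. All strains should grow alike at 100 mM.

The human range is only a starting point for the fish protein. Even hERG gives mixed results between laboratories, so verify its rescue locally before interpreting a negative result.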